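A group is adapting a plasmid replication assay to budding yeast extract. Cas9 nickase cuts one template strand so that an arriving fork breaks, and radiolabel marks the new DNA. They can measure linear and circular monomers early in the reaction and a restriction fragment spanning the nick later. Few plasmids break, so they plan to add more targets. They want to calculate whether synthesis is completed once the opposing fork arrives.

Start with N plasmids, which yield 2N daughters. If a fraction f collapse, each giving one linear and one circular daughter, then L = fN and C = (2 − f)N. The early, undigested signals therefore give f = 2L/(L + C), although rapid repair lowers this estimate.

Without repair, only circular daughters supply an intact spanning fragment. Its signal, normalized to a distant fragment and a nuclease-dead reaction, should be C/2N = 1 − f/2, adjusted for replication efficiency. Only an excess demonstrates completion.

If a fraction r of broken daughters is repaired, that excess is rf/2. Adding targets looks helpful because it raises f, but r is not constant. Five tandem targets can make repair undetectable, probably because Cas9 stays bound. Keep one target and plan about six replicates.

Alternatively, alternate six tet operators with five same-strand Nb.BsmI sites, nick, and gel-purify away the enzyme. Block religation by prebinding Tet repressor for an hour and including it in the extract.

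The evidence covers only one versus five targets in frog extract, so check a negative yeast result with the repressor-protected plasmid.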